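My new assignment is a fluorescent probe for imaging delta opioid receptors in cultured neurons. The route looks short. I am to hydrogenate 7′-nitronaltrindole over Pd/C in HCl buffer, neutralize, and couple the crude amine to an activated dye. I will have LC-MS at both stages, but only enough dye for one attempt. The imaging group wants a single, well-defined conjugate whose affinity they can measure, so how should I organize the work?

A rushed synthesis could deliver two conjugates labeled as one. That hydrogenation gives some monochlorinated amine, which could also react with my dye. I can get clean amine faster and more cheaply by omitting HCl and stirring the nitro compound in ethanol with wet Raney nickel and 7.7 equivalents of hydrazine, added dropwise, for an hour at room temperature under vented nitrogen. Toxic hydrazine and pyrophoric nickel mean a hood and a wet filter cake. Pd/C in acetic acid ought to work too, subject to checking the crude for chlorination. I will commit the dye to amine made with nickel.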